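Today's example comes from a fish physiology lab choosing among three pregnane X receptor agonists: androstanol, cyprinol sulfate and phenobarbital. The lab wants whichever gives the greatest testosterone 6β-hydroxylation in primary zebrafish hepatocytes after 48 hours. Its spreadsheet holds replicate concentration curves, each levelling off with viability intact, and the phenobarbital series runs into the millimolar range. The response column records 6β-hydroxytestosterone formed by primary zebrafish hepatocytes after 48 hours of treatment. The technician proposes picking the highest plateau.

Before we agree, ask yourselves where those plateaus came from. If they were light readings from a receptor reporter line, we would hesitate. A reporter tells you approximately which concentrations will work, but it can put hepatocyte maxima in the wrong order. Steroids and bile salts can disappoint, perhaps because liver cells dispose of them, though that remains a conjecture.

Now look at the response column. It contains the very reaction the lab cares about, in the intended cells, after the intended exposure. Nothing is being carried from one assay to another. If the hepatocytes remove some of a compound, that loss is already reflected in its curve. The technician is right, and we can do the ordinary analysis.

First, express each measurement as picomoles of product per minute per milligram of protein. Keep each cell preparation with its own vehicle wells, since basal activity can vary between preparations.

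Second, fit each series to activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n). Here C is concentration, EC50 is the concentration giving half the increase, and n is the slope.

Third, plot the fit over the points and make sure it follows them. We already know that the curves level off in healthy cells, so the plateaus are supported by data.

Fourth, compare the maxima and their confidence intervals. Don't sort on EC50, because that tells you how much compound you need, and the question was how much activity you get.

Finally, take the compound with the highest maximum and use the lowest tested concentration on its plateau. If two are indistinguishable, choose the one that is easier to handle. Record the answer as a ranking for testosterone 6β-hydroxylation, since another substrate could order them differently. The lab can make its choice this afternoon from the spreadsheet it already has.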